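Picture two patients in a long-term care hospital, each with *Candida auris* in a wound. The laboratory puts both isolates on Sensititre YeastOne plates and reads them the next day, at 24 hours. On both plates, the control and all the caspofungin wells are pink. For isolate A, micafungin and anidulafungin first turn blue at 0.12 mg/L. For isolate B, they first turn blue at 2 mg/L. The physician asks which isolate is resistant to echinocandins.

Most people would look for a blue caspofungin well, find none, and call both resistant. But ask yourself what pink tells you. It tells you that cells have metabolized the dye. Wild-type *C. auris* can do that at every caspofungin concentration while multiplying poorly. A mutant can do it while growing well. The color is the same either way.

So, first, check for a color change. Had there been one, you would take the first purple or blue well and overlook any pink beyond it.

Second, since there is none, look underneath with a magnifying mirror. Fix the amount of growth in the drug-free control in your mind, then move up the concentrations until you see about half that amount or less. That well gives your MIC. Suppose A thins out at 0.5 mg/L. You write 0.5, and add that you read it by growth. Suppose B never thins out. Only then do you write above 8 mg/L.

Third, go back to color for micafungin and anidulafungin, and for fluconazole too. Estimating growth in those rows tends to hide resistance.

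Fourth, ask whether micafungin or anidulafungin is above 0.25 mg/L, because caspofungin must never be your only witness. For A, neither is, so it is probably wild type. For B, both are, so you suspect an *FKS1* mutation and send it for sequencing or confirmation. Notice that the tentative CDC breakpoint of 4 mg/L would have let both of B's values pass.

Finally, remember the limits. The evidence is slim, the threshold is only a screen, and judging growth is subjective and off-label. Before you rely on it, have two blinded readers try both endpoints on sequenced isolates, and compare their calls with genotype and reference microdilution.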